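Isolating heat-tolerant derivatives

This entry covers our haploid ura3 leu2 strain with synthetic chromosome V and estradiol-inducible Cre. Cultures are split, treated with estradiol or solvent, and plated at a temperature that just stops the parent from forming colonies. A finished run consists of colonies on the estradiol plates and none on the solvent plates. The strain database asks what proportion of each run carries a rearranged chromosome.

1. Log colonies as candidates. Blank solvent plates cannot reveal induced cells that escaped recombination, and these may be the majority, although evidence is limited.
2. Install a cassette that Cre inverts to activate LEU2, then induce and select on hot, leucine-free plates. This removes most escapers.
3. Test random isolates by PCR across loxPsym sites, and sequence some negatives, because Leu+ records only Cre activity.
4. Enter p + (1 − p)q, with counts and uncertainty. Here p is the PCR-positive fraction, and q, the rearranged fraction of sequenced negatives, accounts for changes PCR misses.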